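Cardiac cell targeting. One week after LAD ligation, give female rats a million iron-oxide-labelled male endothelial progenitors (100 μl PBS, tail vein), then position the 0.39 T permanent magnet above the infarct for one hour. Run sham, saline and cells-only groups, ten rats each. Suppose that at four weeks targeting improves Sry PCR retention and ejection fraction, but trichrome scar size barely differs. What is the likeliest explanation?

I'll start with what else the magnet could do. To explain both results without pulling on iron, one hour at 0.39 T or less would have to change cell adhesion or cardiac repair for weeks. Tissue responds very weakly to such static fields, whereas iron-loaded cells experience a real force in the gradient, so I find that implausible. Any extra restraint or anaesthesia is also unlikely to improve function a month later.

The iron could stress cells or pass into macrophages, but both cell groups carry it, and Sry PCR measures male DNA, which is cleared fairly quickly after cell death. Leftover particles therefore cannot mimic retention. The 100 μl of PBS is negligible against a rat's blood volume. Trichrome shows collagen, and says little about how well the remaining muscle contracts. By one week, the myocytes lost to ligation are already dead, and endothelial progenitors will not replace them.

I think the likeliest explanation is that targeting really retains more cells, whose secreted factors improve border-zone blood supply, support surviving myocytes and limit adverse remodelling. Ejection fraction rises because the remaining muscle works better, while scar size was largely set before treatment. Border-zone capillary density and end-systolic volume would help confirm this.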